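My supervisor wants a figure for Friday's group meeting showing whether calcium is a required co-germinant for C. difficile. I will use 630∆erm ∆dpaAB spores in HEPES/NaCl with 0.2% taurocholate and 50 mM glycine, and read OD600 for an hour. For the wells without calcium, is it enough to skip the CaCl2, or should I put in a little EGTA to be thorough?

Skip the CaCl2, use ordinary buffer, and label those wells "no added calcium." Your spores germinate that way despite lacking their calcium dipicolinate store, whereas a mere 2–10 µM EGTA inhibits them. Chelation disturbs everything that uses trace calcium, so it cannot reveal a co-germinant requirement. For a separate depletion panel, find the lowest EGTA dose that largely blocks germination and compare no addition, EGTA, equimolar CaCl2, and both. Trace calcium may still contribute in ordinary buffer, so have Friday's figure say that added and stored calcium are dispensable.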